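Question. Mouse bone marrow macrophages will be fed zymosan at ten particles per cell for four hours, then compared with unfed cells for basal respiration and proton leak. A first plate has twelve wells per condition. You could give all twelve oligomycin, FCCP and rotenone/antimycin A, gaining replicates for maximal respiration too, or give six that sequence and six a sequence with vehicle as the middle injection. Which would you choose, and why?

Model answer. Both endpoints use a blank taken from the sample after it has been treated several times. A living sample may respond to those treatments by changing the very activity that the blank represents. The blank then no longer applies to the start of the experiment.

Here the blank is oxygen consumption after rotenone/antimycin A. In macrophages heavily infected with mycobacteria, prior FCCP can push this above baseline, probably through an oxidative burst, so that basal respiration and leak come out negative. Zymosan also activates phagocytes, which is reason to suspect the effect, though it doesn't establish it. If it occurs, zymosan will seem more suppressive than it is, and the first layout offers no way to correct the error.

I would choose the second, because it supplies a non-mitochondrial rate from matched wells that never receive FCCP. Inject both arms on the same schedule, and confirm that their normalized traces agree until the middle injection. If the final rates also agree, the standard calculation is adequate. If the FCCP arm ends higher, average the post-inhibitor minima of the vehicle wells, separately for fed and unfed cells. Subtract that value from the last baseline for basal respiration and from the oligomycin minimum for leak.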